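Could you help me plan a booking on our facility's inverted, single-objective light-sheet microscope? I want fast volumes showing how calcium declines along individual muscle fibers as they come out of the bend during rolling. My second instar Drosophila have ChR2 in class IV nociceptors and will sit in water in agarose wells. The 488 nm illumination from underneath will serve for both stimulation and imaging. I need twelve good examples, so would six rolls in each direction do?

What a recording captures depends on how the bent larva lies relative to the lens. When nociceptors are driven from underneath like this, the near muscles are contracting in about four fifths of rolls, despite an even mix of directions. Twelve rolls would probably give you just two or three relaxing examples.

Book a short session first and sort about 20 rolls by phase. If the phases come out even, carry on. Otherwise, try a stimulus above the well. A reversed imbalance would show that light position can select your view. No change would settle nothing, because your sheet also excites ChR2 and may not be dimmable enough.

If you remain short, record more. About 72 rolls is a first estimate for twelve examples, though that allowance hasn't been tried in practice. Bring many more larvae, as only a small minority roll.

If facility fees rule that out, test activation of the downstream Goro neurons, which some rolling pathways bypass. Both orientations occur, but a gain in relaxing views is uncertain. Count another 20 rolls and change triggers only if that share improves.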